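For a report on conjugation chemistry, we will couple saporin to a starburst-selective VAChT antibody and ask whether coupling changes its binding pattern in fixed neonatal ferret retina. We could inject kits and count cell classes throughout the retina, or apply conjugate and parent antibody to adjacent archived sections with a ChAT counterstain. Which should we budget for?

Judging an immunotoxin by staining often invites trouble, since killing also depends on uptake and vulnerability in living cells. In ferret kits, such a conjugate can deplete horizontal cells as badly as its target, through a mechanism still unknown. Linking a phenotype to starburst ablation thus requires counts across all layers.

Your question, though, concerns binding in fixed tissue, which is precisely what staining measures. No killing is being inferred, and cell counts from injected animals would not answer it. Budget for the archived sections. Use matched antibody concentrations and imaging settings, compare each reagent's overlap with ChAT, and report whether coupling preserves the binding pattern.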